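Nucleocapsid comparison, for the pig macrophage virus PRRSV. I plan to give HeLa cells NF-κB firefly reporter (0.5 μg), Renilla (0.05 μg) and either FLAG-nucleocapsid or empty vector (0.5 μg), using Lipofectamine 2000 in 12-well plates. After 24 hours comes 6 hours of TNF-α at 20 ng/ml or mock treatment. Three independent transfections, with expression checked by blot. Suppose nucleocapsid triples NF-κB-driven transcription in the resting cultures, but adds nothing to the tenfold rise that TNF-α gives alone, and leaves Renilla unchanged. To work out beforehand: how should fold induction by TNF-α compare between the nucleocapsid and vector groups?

Setting the Renilla-normalised signal of resting vector cells to 1 gives 10 for vector with TNF-α and 3 for resting nucleocapsid cells. Because nucleocapsid adds nothing to the stimulated level, nucleocapsid with TNF-α also gives 10. Unchanged Renilla means that normalisation distorts none of these values.

One concern is that the shared value of 10 reflects a ceiling. TNF-α at 20 ng/ml is roughly 0.4 nM trimer and probably drives NF-κB near its maximum, while six hours allows ample luciferase accumulation. However, even fully additive effects would give only 12, or fourfold induction, so saturation could affect the mechanistic interpretation without reversing the comparison. Another concern is that HeLa cells may respond differently from pig macrophages. That limits extrapolation to infection, but cannot alter ratios measured within HeLa cultures.

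Fold induction by TNF-α should therefore be about 3.3 with nucleocapsid (10/3) and 10 with vector, making it threefold lower in the nucleocapsid group. The difference comes entirely from the raised baseline and is not evidence that nucleocapsid inhibits TNF-α signalling. All four conditions should be plotted relative to resting vector cells so that the equal stimulated levels are visible.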